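Chemists use NMR to rank how strongly small molecules cling to a partner, watching one hydrogen's signal shift as the two are mixed. With weak binding, watching another hydrogen in the same molecule can overturn the ranking. The disagreement remains unexplained.

Vaccine researchers rank candidates by the potency of antibodies raised in rabbits. One group of animals may agree closely, yet a later group given the identical vaccine can land elsewhere, also for unknown reasons. Both estimates look secure because an influential choice was made only once.

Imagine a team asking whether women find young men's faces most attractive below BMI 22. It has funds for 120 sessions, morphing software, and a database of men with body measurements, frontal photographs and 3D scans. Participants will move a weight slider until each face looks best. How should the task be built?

Here too is a choice that could be made once and then vanish from the error bars: how to show the faces. Picking a format resembles picking a hydrogen. Photographs alone would probably say yes, and scans alone no. Unlike a second batch of rabbits, a second batch of raters would probably just agree.

Although the evidence covers few faces, frontal photographs are typically slimmed to around 21, whereas 3D heads seen in front and half-profile stay near 22. Why is unknown, as is which better reflects life.

The team should build both formats from the same men, with fifteen steps spanning four BMI units each way. Everyone should adjust both, in randomized blocks, and each format should be tested against 22 separately, since a pooled preference for leanness could come entirely from the photographs.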